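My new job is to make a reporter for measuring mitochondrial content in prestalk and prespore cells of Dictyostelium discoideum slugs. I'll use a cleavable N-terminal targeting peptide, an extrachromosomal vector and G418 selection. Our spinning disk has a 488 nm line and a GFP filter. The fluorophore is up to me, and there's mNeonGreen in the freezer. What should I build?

The targeting peptide has to lead, so whichever fluorophore I pick will have its tail uncovered, and must last through differentiation like that. Protein ends help determine protein lifetimes, and the rules can shift when cells change identity. A good picture of growing amoebae wouldn't tell me much.

If my tag faded during development, I'd underestimate mitochondrial content. If it faded unevenly, I could invent a difference between the two cell types.

I know that mNeonGreen with a free C-terminus can lose most of its signal by the slug stage, probably through degradation. Other labs' results are inconsistent, and import into mitochondria might shelter it, so I'll have to measure this. Ordinarily I could put mNeonGreen first and the partner second, but that would spoil targeting.

So I'll build the peptide followed by Achilles, a yellow protein that stays bright in slugs and works with our optics, using coaA for more even expression. I'll make the mNeonGreen version as a comparison. At identical settings, I'll measure growing cells and both ends of about ten slugs each, subtract background, and divide the slug median by the growth median. If Achilles holds up and matches an independent mitochondrial marker, that's my reporter.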